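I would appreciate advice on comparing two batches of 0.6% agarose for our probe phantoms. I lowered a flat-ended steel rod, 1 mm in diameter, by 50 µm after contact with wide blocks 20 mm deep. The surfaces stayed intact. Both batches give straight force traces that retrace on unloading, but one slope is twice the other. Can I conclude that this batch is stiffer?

A rushed answer might blame the flat end for cracking the gel and discard a perfectly good stiffness measurement. That concern belongs after puncture, when blunt tips can drive conical cracks, compress the material ahead and produce far steeper slopes than sharp tips cutting straight. An embedded shaft can add friction as well. Experience with those effects varies among labs, so check them with crack imaging and withdrawal measurements when you move on to insertions.

Your surfaces stayed intact, however, so there is neither a crack nor a buried shaft. Ordinary elastic indentation analysis applies.

1. Subtract the baseline and fit the slope S of force against indentation, correcting for any flex in the rig.
2. Calculate E = S(1 − ν²)/(2a), using the radius a = 0.5 mm and Poisson's ratio ν ≈ 0.5. With S in mN/mm, E comes out in kPa.
3. Average several sites per block at the same speed and temperature.

Under matched conditions, the batch with double the slope is about twice as stiff.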